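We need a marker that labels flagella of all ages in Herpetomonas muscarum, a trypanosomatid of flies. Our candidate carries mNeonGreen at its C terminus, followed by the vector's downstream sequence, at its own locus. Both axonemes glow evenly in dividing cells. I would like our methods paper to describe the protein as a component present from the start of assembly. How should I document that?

That description would credit the natural protein with behaviour you have seen only in a fusion. The marker may be useful regardless, but sparse evidence from Trypanosoma brucei shows that C-terminal tagging can make late axonemal components appear early. Swapping out the 3′ untranslated region or disrupting partner binding might explain this.

Put the same fluorophore on the N terminus in separate cells, keeping the gene's downstream sequence. Compare background-corrected brightness per micrometre between paired flagella, including very short new ones. Claim early incorporation if both fusions label evenly. Otherwise, let an antibody on wild-type cells decide.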